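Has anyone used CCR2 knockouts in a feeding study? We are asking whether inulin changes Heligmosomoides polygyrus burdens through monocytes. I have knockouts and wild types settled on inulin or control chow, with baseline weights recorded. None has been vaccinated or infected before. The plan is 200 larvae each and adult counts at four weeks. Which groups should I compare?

Adult counts come from hosts that survived larvae bursting out of the gut lining on days 7–9. Unvaccinated CCR2 knockouts can die with intestinal bleeding then. Vaccinated ones pull through and clear infection, but yours are naive, so both knockout groups could disappear.

Evidence is scant, so pilot a few per diet with humane endpoints and close monitoring. If any succumb, compare genotypes on days 5–6, which measures establishment rather than expulsion. Compare diets at four weeks in wild types, accepting that this cannot establish monocyte dependence. Report survival, and never score dead mice as worm-free.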